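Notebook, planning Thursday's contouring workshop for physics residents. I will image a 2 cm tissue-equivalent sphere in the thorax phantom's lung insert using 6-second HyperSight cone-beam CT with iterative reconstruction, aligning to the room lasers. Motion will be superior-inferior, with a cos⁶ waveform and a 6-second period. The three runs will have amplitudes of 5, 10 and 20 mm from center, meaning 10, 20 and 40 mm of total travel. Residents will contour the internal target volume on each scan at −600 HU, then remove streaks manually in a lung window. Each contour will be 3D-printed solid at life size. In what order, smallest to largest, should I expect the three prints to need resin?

The true swept volumes are about 7.3, 10.5 and 16.8 mL, starting from a 4.2 mL sphere. Solid prints will follow the contours, however, and those need not follow the envelope. A scan lasting one full period does sample every position, so an incomplete cycle is no objection. Laser alignment should only shift the image, and printing supports are a poor reason to change a forecast of solid volume.

The serious difficulty is dwell time. A cos⁶ trajectory lingers near one end and makes a brief excursion to the other. With lung near −800 HU and the sphere near zero, a voxel must contain the sphere for roughly a quarter of the scan to reach −600 HU. At 10 and 20 mm of travel, successive positions overlap enough for much of the excursion to qualify, giving roughly 6 and 7.5 mL in a simple time average. At 40 mm, the sphere crosses the middle too quickly, and even the central axis there is occupied only about 22% of the time. What survives is the resting sphere and a small distant remnant, around 5 to 5.5 mL together.

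Could reconstruction rescue the missing volume? With only one cycle, the excursion is seen over a limited range of gantry angles, so it tends to appear as streaks and distorted fragments. Ordinary iterative reconstruction does not recover the motion, and residents cleaning up streaks will probably delete some real excursion as well. Starting phase will affect how much. A denser lung insert would lower the occupancy required and favor the longest travel, which is the main weakness in this ranking.

Expect the 20 mm amplitude print to need the least resin, followed by 5 mm, with 10 mm needing the most. I am fairly confident that the largest motion will be badly undercontoured, but only moderately confident that it falls below the 5 mm print, since that margin depends on lung density and editing.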